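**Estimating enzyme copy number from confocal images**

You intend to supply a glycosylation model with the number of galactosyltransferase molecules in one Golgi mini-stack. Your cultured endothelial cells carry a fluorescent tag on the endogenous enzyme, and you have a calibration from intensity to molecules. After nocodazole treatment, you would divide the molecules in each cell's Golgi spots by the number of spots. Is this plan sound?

It gives copies per object. Nocodazole can leave endothelial mini-stacks paired, which makes that number too high for one stack. The paired fraction is unsettled and results vary between labs, so apply no fixed factor.

Plot length against integrated intensity in your cells. If a group has about double both, confirm pairs by super-resolution or electron microscopy. Then try dividing total copies by estimated stacks, scoring each object as its length over your calibrated single-stack length, rounded to the nearest integer and at least one. This estimate's accuracy is unproven. Until you have checked, report copies per object.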